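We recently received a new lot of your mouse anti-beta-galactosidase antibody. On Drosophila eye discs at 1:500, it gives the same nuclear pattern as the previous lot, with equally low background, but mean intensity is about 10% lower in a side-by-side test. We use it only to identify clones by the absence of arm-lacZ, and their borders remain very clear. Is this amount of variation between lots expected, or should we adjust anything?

Yes, a difference of about 10% between lots is normal, and you do not need to adjust anything. It is also within the variation commonly seen between discs or staining tubes with a single lot. The unchanged nuclear pattern, low background and clear borders show that the antibody is performing as it should.

Because you identify clones by comparing them with neighboring tissue in the same disc, a small drop in overall brightness will not affect your scoring. Continue at 1:500 and record the new lot number. If you later want to quantify beta-galactosidase levels, for example from a reporter, use one lot for the whole comparison.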